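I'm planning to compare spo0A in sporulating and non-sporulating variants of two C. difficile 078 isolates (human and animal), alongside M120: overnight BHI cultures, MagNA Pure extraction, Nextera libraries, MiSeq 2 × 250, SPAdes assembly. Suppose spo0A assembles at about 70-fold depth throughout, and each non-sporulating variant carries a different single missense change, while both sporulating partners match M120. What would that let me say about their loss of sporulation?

With single-base differences in draft genomes, I would first consider sequencing error. MiSeq miscalls run at roughly 0.1–1% per base, so at 70-fold depth you would typically see zero or one wrong read at a position. A false consensus would need dozens agreeing on the same mistake. A systematic error at that sequence should also affect the sporulating partners, yet they match M120 through the same workflow. You can treat the substitutions as real.

Spo0A is the master regulator required to start sporulation, and one amino acid change can disrupt its folding, phosphorylation or DNA binding. Closely related variants should differ at few sites, so two different changes in this gene, each accompanying the same phenotype, would be a remarkable coincidence. Formal proof of causation would come from restoring sporulation with wild-type spo0A.

You could say that the two non-sporulating variants independently acquired spo0A missense mutations, and that impaired Spo0A function is the likely explanation for their loss of sporulation.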